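A Western blot can misreport a protein's fragments

An antibody can give very different signals for a protein and its fragments, even on a denaturing blot where all of them contain the entire epitope. In calpain digests of purified junctophilin-2, a mid-region antibody detects the intact protein and its largest fragment strongly, but gives weak bands for shorter fragments that Coomassie staining shows are there. An N-terminal antibody does the reverse, detecting small fragments while showing the large forms only faintly.

This matters whenever you compare different forms of a protein within a lane, for example to calculate percent cleavage, name the main product or rule out a fragment. Reading shares of signal as shares of molecules can understate or overstate cleavage, and you can miss real products. Loading controls and unsaturated exposures cannot correct this. Two antibodies disagreeing about the same sample is a warning sign, but a single blot can look entirely normal.

A possible explanation is that the antibody binds some forms better than others. Alternatively, band strength may partly reflect how much of each form ends up on the membrane.

Before interpreting the bands, compare the blot with a measurement that uses no antibody. Run a few dilutions of one partial digest of your purified protein for both Coomassie staining and blotting. Divide each stain intensity by that form's sequence-calculated mass to get approximate relative molar amounts, and see whether the fragment-to-intact ratios match those on the blot.

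A workable way to find a suitable digest is to use tenfold steps of protease, such as 0.01–10 U/ml calpain. Mass spectrometry and antibodies against both ends and the middle can identify the bands.

If stain and blot disagree, the first thing to try is calibration. Divide each form's blot signal by its relative molar amount to get a response factor, then divide your experimental bands by their own factors. The factors may not carry over, so confirm them on a separate digest. For a barely detectable fragment, try another antibody. Before calling a fragment absent from a lysate, spike the digest into denatured lysate as a positive control for that particular fragment.

Not every antibody misses fragments: a C-terminal antibody against the same protein finds the same products from that end as antibody-independent methods do. Whether the bias extends to other proteins, or hides fragments in lysates and cells, is uncertain, so check your antibody for those experiments too.

If stain and blot agree, use the raw band fractions for those forms. If they disagree, or you cannot check, compare each band only with itself across conditions and treat missing bands as inconclusive until you have validated the measurement.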